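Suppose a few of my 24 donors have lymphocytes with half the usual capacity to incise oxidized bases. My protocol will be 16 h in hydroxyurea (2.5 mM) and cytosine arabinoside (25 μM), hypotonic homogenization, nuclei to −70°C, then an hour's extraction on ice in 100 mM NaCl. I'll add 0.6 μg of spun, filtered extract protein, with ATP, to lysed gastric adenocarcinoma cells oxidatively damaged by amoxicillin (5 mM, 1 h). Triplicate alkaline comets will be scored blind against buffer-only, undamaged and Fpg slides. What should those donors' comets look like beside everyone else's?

The activity being measured starts in the lymphocyte nuclei and must survive homogenization, freezing, extraction, spinning and filtration. Some enzyme will leak out, remain on chromatin at 100 mM NaCl, or stick to the filter. Losses shared by all samples reduce the signal without changing the ranking, and loading 0.6 μg of protein corrects for overall yield. To mimic a deficient donor, one preparation would have to lose about half its activity per microgram relative to the rest. With identical cold handling and storage at −70°C, that is unlikely to be the main source of a twofold difference, and a second extract would check any low donor.

Hydroxyurea and cytosine arabinoside could in principle travel with the extract, but most is discarded during nuclear isolation. They also inhibit DNA synthesis rather than incision, so traces would not suppress the step being measured.

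On the slide, the DNA comes from the gastric cells, so every extract meets the same damage. Incision turns oxidized bases into breaks, which move DNA into the tail. Completed repair could erase those breaks, but ATP without added deoxynucleotides supports little gap filling in a dilute extract. The remaining concern is whether amoxicillin leaves enough oxidized bases above its background of breaks, since scarce substrate would let weak and normal extracts reach the same plateau. The Fpg and buffer-only slides reveal that window, while undamaged substrate reveals nonspecific cutting.

The affected donors should therefore give smaller, fainter tails and brighter heads than everyone else, while still exceeding buffer-only slides. With normal extracts well below the Fpg ceiling, their background-corrected increase should be roughly half the usual one. For illustration, if buffer gives 10% tail DNA and normal extracts give 30%, with negligible nonspecific cutting, these donors should give about 20%.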